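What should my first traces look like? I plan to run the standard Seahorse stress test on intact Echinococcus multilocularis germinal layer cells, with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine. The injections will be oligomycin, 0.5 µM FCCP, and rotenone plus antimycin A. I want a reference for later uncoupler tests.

Best answer: The familiar trace ends on a floor created by drugs, and such a floor marks true background only in cells that the drugs inhibit. Elsewhere, the analysis books real activity as background. Your software may consequently report almost no basal mitochondrial respiration.

Expect FCCP to raise consumption, but be prepared for rotenone plus antimycin A to do nothing, instead of lowering it to 20–30% of basal. You couldn't have deduced this: it is one laboratory's unexplained observation in these cells. It doesn't make the remainder non-mitochondrial.

Test the pair against vehicle once, including mammalian cells to validate your stocks. If the parasite cells are unresponsive, remove that step and its subtraction. Your reference should be FCCP's rise divided by the same well's rate just before injection, with DMSO wells for comparison. Back it up using 0.1 µM TMRE, whose fluorescence should fall as the mitochondria depolarize.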